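**When surface TIM-3 points the wrong way**

When you compare TIM-3 expression across stages of a T cell culture, surface staining alone can give the wrong direction of change. In healthy human CD8+ T cells activated through CD3/CD28/CD2 and expanded in IL-2, surface TIM-3 by flow cytometry falls between days 4 and 14, while mRNA normalized to 18S rRNA and total protein on an actin-normalized immunoblot rise markedly. Flow alone would tell you that expression is declining.

**Where late effectors keep TIM-3**

Surface staining misses more of the protein in late effectors because a larger share of it lies inside the cell. That need not explain the whole gap, since flow and blot also differ in antibody, protein state and normalization. For example, if late cells are smaller and contain less actin, surface signal per cell could fall while TIM-3 per actin rises.

**Measuring surface and total together**

At each timepoint, split each donor's cells. Surface-stain one aliquot with PE-conjugated F38-2E2 at 5 µL per test for 30 minutes on ice, and note forward scatter as a guide to size. Immunoblot equal cell numbers from the other with D5D5R, and express total TIM-3 both per cell and per β-actin.

- If surface signal falls while total per cell holds or rises, surface staining is not tracking total expression. Look for the internal pool by confocal microscopy: fix in 2% paraformaldehyde, permeabilize in 0.1% Triton for 5 minutes, and block in 1% FBS for 30 minutes. Stain with unconjugated F38-2E2 and then a fluorescent secondary matched to its isotype, each at 1 µg/mL for 30 minutes.
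- If surface signal and total per cell move together, surface staining gives the right direction in your system.
- If the total rises only after dividing by actin, that rise comes from normalization.

**Other T cells and cultures**

Don't assume that the opposite trends carry over to CD4+, mouse, tumor-infiltrating or chronically stimulated cells, or to other cytokines, activators or timepoints. Run the paired measurement there first.

**When surface staining is enough**

Surface staining is the right measure of how much TIM-3 an antibody can reach on live cells at that moment, as for blockade or sorting. It also gives the right direction when checking TIM-3 knockdown against control siRNA in these effectors.

If your question is about accessible TIM-3, stain the surface. If it is whether expression changes as the culture ages, measure surface and total protein side by side and report each separately.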